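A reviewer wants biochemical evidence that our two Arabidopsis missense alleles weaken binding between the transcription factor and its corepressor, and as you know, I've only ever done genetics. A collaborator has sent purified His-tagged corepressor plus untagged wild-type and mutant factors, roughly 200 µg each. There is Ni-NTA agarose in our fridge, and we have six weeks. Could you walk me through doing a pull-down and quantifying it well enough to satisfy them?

Mix 5 µg corepressor with equimolar factor in 200 µl of 25 mM Tris pH 7.5, 150 mM NaCl, 20 mM imidazole and 0.05% Tween-20, avoiding EDTA and DTT. Include corepressor alone and each factor without corepressor, and save input samples. Pilot wild type first.

Add 20 µl of washed, freshly resuspended slurry using a cut tip. Rotate for an hour at 4 °C, then wash three times with 500 µl buffer, spinning at 500 g. Elute in 30 µl containing 300 mM imidazole, run equal volumes on SDS-PAGE and stain with Coomassie.

In Fiji, measure unsaturated bands, subtract the no-corepressor signal and normalise bound factor to wild type. Divide by recovered corepressor only if it matches the corepressor-only lane apart from random scatter, since binding can sometimes increase its recovery, and dividing would then understate your mutants' defect. Show three independent experiments alongside inputs and recovered corepressor. If the mutants look normal, titrate the factor down, since saturation hides differences. Faint or overlapping bands call for a western.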